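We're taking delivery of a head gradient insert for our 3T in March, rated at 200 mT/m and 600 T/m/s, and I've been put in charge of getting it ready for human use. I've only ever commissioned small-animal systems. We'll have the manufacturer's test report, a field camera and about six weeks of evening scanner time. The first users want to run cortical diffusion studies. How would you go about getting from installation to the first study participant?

I'd work from phantoms to supervised volunteers, applying now for ethics and safety approval, since that takes longest. The big change from animal work is nerve stimulation, which can limit you well below the rated performance.

Spend two weeks on vendor acceptance, covering mounting, cooling, interlocks, emergency extraction, RF safety and stimulation monitoring under IEC 60601-2-33. Confirm hearing protection brings exposure below 99 dBA.

Use the next two for field camera measurements of eddy currents and concomitant fields, then phantom checks of diffusivity, heating and gradient nonlinearity correction, which matters especially in cortex.

Finally, step up each axis gradually in 20 to 30 volunteers, asking about twitching and light flashes. Thresholds can fall with youth and insertion depth, so include young adults and verify the deepest working position on localizers. If the insert is asymmetric, measure left-right first, since it may stimulate the face well below bench thresholds even when the other axes agree. Start studies below 80% of your measured mean thresholds, after a full rehearsal and safety sign-off. If time runs short, launch with reduced slew.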